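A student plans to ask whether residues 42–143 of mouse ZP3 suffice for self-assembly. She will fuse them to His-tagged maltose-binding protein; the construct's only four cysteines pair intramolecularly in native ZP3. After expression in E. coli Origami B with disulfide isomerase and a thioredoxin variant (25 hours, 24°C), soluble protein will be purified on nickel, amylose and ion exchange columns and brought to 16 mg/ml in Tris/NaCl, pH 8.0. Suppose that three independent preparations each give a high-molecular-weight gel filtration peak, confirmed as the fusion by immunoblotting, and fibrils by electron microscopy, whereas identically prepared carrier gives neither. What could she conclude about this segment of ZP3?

Let's start with what an MBP fusion experiment relies on. It works best when the passenger folds independently and the carrier simply keeps it soluble. Our passenger comes from a secreted protein and needs two disulfides, and MBP can keep even a misfolded passenger in solution. Solubility and amylose binding therefore tell us little about the ZP3 fold.

Could we just be seeing molecules joined through mispaired cysteines? MBP has no cysteines, so the carrier control can't answer that. However, the segment contains both partners of each native disulfide, leaving no cysteine orphaned by the truncation. We are also expressing it at a low temperature with an isomerase that reshuffles incorrect bonds. Some mispaired material could survive and add to the gel filtration peak, but to overturn the conclusion it would have to account for the fibrils too. Random cross-linking would more likely give irregular clumps than fibrils in three independent preparations. If we want to describe the assembly as noncovalent, we can block free thiols and compare reducing and non-reducing gels.

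Could the carrier, the tag or the high concentration be responsible? Here the control is well matched, since identically prepared carrier gives neither the peak nor the fibrils. The immunoblot also places the fusion itself in the large material, and a fibrillar contaminant is unlikely to follow only the fusion through three different columns.

So she can conclude that residues 42–143 are sufficient to drive an otherwise non-assembling carrier into fibrils under these conditions, without the rest of ZP3, other zona proteins or glycosylation. That supports this segment being a polymerisation module. Whether the fibrils share the fold and packing of native zona filaments, and whether the segment is necessary in full-length ZP3, remain separate questions.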